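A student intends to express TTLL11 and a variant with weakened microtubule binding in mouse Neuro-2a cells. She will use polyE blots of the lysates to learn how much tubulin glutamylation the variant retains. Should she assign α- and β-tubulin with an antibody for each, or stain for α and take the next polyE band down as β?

1. Which assignment is safer?

She should use both antibodies. In TTLL11-transfected HEK293T cells, an unidentified polyE band lies between the subunits and can be mistaken for β.

2. Why would that mistake matter?

That band persists with binding mutants I594W and R601E as tubulin glutamylation falls, so a defective variant could appear active.

3. How should she handle Neuro-2a cells?

She should treat the band as a risk to check in this different line. She should resolve and identify both subunits, then exclude anything between them from her score.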